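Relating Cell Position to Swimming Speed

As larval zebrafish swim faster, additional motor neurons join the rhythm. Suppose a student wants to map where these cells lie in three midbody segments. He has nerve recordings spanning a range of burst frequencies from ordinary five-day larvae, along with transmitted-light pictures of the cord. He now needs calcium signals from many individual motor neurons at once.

Motor neurons send axons into muscle, whereas interneurons remain within the central nervous system. This probably explains why dye placed on muscle yields spinal images consisting mainly of motor neurons. Digging toward the cord may sacrifice that advantage by breaking axons and staining interneurons, distorting the map.

Skinning is therefore the only surgery required. Take up 50 µg of Calcium Green-1 AM in 20 µL of 1:4 Pluronic F-127:DMSO, then dilute fiftyfold with Ringer's. Under 0.02% tricaine, skin each side of the midbody and soak the unbroken muscle for one complete hour in the dark. Briefer exposure may give dim cells. Wash, immobilize with 0.1 mM α-bungarotoxin, withdraw the anesthetic, and image near 20 Hz alongside the nerve recording.

About five in six local motor neurons should carry dye, while sensory neurons take up little. Around one labeled cell in twenty may be something else. These estimates are provisional and assume that Calcium Green distributes like Rhod-2 AM. Test them by loading Rhod-2 into a motor neuron GFP line and scoring overlap in both directions.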